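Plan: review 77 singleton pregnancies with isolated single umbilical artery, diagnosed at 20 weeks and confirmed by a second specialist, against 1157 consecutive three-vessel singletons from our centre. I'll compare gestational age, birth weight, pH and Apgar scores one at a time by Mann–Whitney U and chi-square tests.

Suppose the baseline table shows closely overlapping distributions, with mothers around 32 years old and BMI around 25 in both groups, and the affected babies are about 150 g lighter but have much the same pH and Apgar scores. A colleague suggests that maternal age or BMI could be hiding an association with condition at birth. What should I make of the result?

Let's put numbers on your colleague's idea. To hide an association, age or BMI must both affect condition at birth and differ between groups. Suppose, generously, that each BMI unit lowers pH by 0.002 and our groups differ by one unit. We get a shift of 0.002, against a typical standard deviation of roughly 0.07. Age works out similarly. With closely overlapping distributions, neither has enough imbalance to conceal much.

Next we check what 77 cases can resolve. The pH difference has a standard error of roughly 0.008, so we would probably detect a shift of 0.025. Taking 500 g as the spread in birth weight, its standard error is about 60 g, making 150 g about two and a half standard errors. Where we run short is rare outcomes: Apgar scores crowd their ceiling, and a complication affecting 2% gives us only one or two cases.

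So we can take the result as it stands: affected babies are modestly lighter, with no evident difference in typical condition at birth. Adjusting for age and BMI is very unlikely to change that. We should report confidence intervals, read the weight difference alongside gestational age, and make no claim about rare severe outcomes.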